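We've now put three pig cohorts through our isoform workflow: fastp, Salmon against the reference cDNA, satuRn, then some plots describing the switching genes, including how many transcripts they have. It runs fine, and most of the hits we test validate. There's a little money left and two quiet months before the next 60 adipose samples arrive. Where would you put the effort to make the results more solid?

I'd put it into the transcript reference. Pig annotation is thinner than human, and Salmon assigns reads from missing isoforms to whichever listed ones fit best. Validating hits won't reveal what you missed, and your transcripts-per-gene plots partly measure annotation depth.

1. Spend the money on Iso-Seq or Nanopore cDNA from four to six good adipose RNAs spanning your conditions. Filter with SQANTI3, require short-read junction support, and merge with the reference. If that's too expensive, STAR and StringTie on your existing reads are a useful substitute, though less reliable for full-length structures.
2. Rebuild the Salmon index with genome decoys and noncoding transcripts, which Ensembl supplies separately. Use --gcBias, --seqBias and about 30 bootstraps to flag ambiguous isoforms.
3. Rerun all three cohorts and see which switches hold across references and cohorts. I'd prioritise those with FDR below 0.05 and a usage change of at least ten percentage points. If little changes, keep the simpler reference.
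4. Compare switching genes with tested genes matched for expression and length, since genes with more isoforms get more chances to be called. Automated annotations may cap transcripts per gene, so check whether counts in your full GTF stop abruptly at a number such as ten. If so, plot that bin as "this many or more" and compare counts with and without those genes in both groups, keeping them in satuRn.

Then freeze the reference and software versions before the new samples arrive. Balance extraction and library batches across condition, sex and litter, and trial the extraction on spare fat, removing the lipid layer before phase separation.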